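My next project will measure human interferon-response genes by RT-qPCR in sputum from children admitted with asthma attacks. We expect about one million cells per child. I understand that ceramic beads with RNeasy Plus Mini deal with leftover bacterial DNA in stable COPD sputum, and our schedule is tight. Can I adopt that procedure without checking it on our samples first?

Adopt it, but keep the check. In stable COPD sputum, the column alone leaves bacterial DNA, while adding beads makes it undetectable by endpoint PCR and gives lower Ct values than repeated DNase. Sputum from an asthma attack may not clear as completely. Vortex your cells for 5 minutes in that kit's lysis buffer with mixed 0.5 and 1.0 mm ceramic beads, spin, and continue through its eliminator column. Test the first extracts with universal bacterial primers, omitting reverse transcription and including blank and spiked controls. Commit the remaining samples once those extracts prove clear.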